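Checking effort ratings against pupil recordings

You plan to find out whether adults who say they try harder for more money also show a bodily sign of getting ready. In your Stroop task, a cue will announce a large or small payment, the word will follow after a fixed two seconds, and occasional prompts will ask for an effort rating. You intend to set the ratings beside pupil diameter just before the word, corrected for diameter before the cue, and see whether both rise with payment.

Expect that pupil measure to show no payment effect, even though the pupil does respond. In this task, larger earned rewards make it dilate faster around word onset. Using pre-target size alone could lead you to dismiss honest ratings.

1. Make slope the main pupil outcome. This is the change that matters most.

2. Make payment depend on performance, such as 10 versus 0.1 points toward a bonus for a correct answer inside 1000 ms. This gives a moderate to large slope effect, whereas randomly awarded money gives a small one at best.

3. Equate the brightness of the cues and balance ink colours across payments, so that a light response cannot pass for motivation.

4. Clean out blinks, align trials to the word, and average them by participant and payment. Slope's advantage has not been established for individual trials, so average the ratings in the same way.

5. Fit diameter = intercept + slope × time to each average from −700 to +300 ms. Compare large and small payments with a paired test.

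6. Refit from −700 to 0 ms. If the effect holds, it precedes the word and the full window can stay. If it disappears, verify that the targets were matched before describing it as preparation. Should their brightness differ, first try stopping near +200 ms to limit the light reflex, though this may or may not help.

7. If you also want a size measure, use the first 50 ms after onset minus the 500 ms before onset. This detects the reward effect as well, so slope may owe its success to a later window and a closer reference.

8. Interpret agreement with the ratings as support for preparatory effort, the probable cause of the steepening. Excitement about high stakes could also play a part.

Judge the ratings against the payment difference in slope, and do not discard the rating scale because pre-target diameter stays unchanged.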